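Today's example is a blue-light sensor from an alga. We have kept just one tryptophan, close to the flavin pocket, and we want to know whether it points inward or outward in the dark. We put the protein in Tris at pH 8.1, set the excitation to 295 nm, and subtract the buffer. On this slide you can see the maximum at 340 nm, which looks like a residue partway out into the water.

That curve adds up light from everything we excited. Inside proteins, tyrosine sometimes loses its proton near pH 8. It then absorbs at 295 nm and glows at 340-345 nm, so a buried tryptophan plus tyrosinate could give you this very slide.

Before you interpret it, make the sensor without any tryptophan and record it under identical conditions. If the band vanishes, trust your reading. If emission remains, put 7-azatryptophan at the site, check that the sensor still works, and excite at 310 nm. Watch near 380 nm, where unlabelled protein should show nothing.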